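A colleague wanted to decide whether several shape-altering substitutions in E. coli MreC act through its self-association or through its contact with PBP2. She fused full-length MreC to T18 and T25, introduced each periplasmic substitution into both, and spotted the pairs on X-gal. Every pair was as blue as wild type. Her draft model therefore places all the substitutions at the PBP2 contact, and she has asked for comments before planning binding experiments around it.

The model depends on self-association being intact, which these plates cannot establish. Anchored fusions can remain strongly positive when the periplasmic interface is weakened. Concentration in the membrane and bridging by native partners are possible reasons, although neither is proven.

She should first repeat the comparison with MreC residues 33–367, tagged at the N-terminus and given no signal peptide. This removes the tail and essentially all of the anchor, leaving the whole periplasmic region in the cytoplasm. Each substitution goes into both fusions. Once the wild-type domain gives a strong signal against empty vectors, she can score the mutants beside it and immunoblot any negatives.

A stable mutant that loses signal is a candidate self-association defect, however blue its full-length version was. Support for this approach is qualitative and limited to one protein, so she should confirm affected and unaffected examples by cysteine crosslinking of full-length MreC in cells.

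Her existing constructs remain useful for testing PBP2 binding. The model should wait for both answers, because a substitution could disturb both contacts.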